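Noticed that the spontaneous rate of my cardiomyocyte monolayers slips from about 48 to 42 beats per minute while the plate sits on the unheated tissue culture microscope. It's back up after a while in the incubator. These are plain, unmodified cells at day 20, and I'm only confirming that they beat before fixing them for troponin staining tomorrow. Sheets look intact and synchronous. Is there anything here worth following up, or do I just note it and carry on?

Just note it and carry on. Spontaneous beating is very sensitive to temperature, and a plate starts cooling as soon as it leaves the incubator. A drop from 48 to 42 beats per minute that reverses on rewarming is normal for healthy, synchronous sheets, and it won't affect tomorrow's troponin staining.

For the notebook, "Day 20, intact and synchronous, about 48 bpm, slowing reversibly to 42 on unheated stage" covers it. If you ever want rate as a readout, use a 37°C stage and let the plate settle for 10 to 15 minutes first.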